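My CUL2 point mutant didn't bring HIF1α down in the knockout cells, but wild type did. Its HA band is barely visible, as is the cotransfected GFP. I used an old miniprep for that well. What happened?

That well most likely transfected poorly because of the old miniprep. GFP is low along with HA, so you can't yet say anything about the mutant's function.

1. Check the DNA on a gel for degradation or an overestimated concentration. Endotoxin or salt could also be responsible and won't show there.
2. Retransform, make fresh transfection-grade preps of mutant and wild type together, and sequence them.
3. Repeat in duplicate with equal DNA and a shared GFP master mix, checking fluorescence at 24 hours before harvesting.

If GFP recovers but HA stays faint, the mutant may be unstable, so titrate wild type down to match. If both recover and HIF1α stays high, you have a real functional defect.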